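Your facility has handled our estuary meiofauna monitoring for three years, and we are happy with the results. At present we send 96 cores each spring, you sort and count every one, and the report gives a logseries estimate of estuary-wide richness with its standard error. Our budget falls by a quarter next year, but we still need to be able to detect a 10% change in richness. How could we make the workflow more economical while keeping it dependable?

We'd keep all 96 cores and identify a random subsample from each, starting at about half, because identification usually drives the cost and spatial coverage protects precision. We'd archive the remainder for finishing if a result is borderline.

First, we'd resample your three years of data to compare this with fully counting 72 cores, checking cost and whether each detects a simulated 10% change with 80% power. That test should use variation between stations, because logseries standard errors ignore patchiness and can overstate even the current design's sensitivity. We'd also check whether our reports used Fisher's species-count variance (about alpha × ln 2). It ignores how little was sampled, so those errors could be several times too small and would need recomputing from the counts and areas.

If extraction dominates the cost, pooling cores within stations would save more. If no option has enough power, we'd suggest full surveys in alternate years, accepting slower detection. Either way, we'd recalculate earlier years at matching effort.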